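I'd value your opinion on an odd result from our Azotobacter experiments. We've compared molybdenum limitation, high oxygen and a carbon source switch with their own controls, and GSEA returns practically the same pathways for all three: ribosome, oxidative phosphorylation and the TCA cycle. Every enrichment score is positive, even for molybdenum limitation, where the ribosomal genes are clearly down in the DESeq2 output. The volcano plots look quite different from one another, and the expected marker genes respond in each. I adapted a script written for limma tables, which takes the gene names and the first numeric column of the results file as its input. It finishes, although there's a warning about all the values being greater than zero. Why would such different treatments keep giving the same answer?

Your script is almost certainly ranking genes by mean expression. The first numeric column in a limma table is logFC, but in DESeq2 results it is baseMean, which is never negative. That explains the warning and the positive scores. Ribosomal, respiratory and TCA cycle genes are among the most abundant transcripts under all three treatments, so they win every time. Your volcano plots use the proper columns, and the differential expression analysis shouldn't need repeating.

To confirm, print the head and range of the ranking vector and compare them with baseMean. Then select the column by name, using stat, the signed Wald statistic. In R, use ranks <- setNames(res$stat, rownames(res)), followed by ranks <- sort(ranks[is.finite(ranks)], decreasing = TRUE). Keep all tested genes, without a significance cutoff. If you used the likelihood ratio test, stat is also unsigned, so extract a Wald contrast instead. Shrunken log2 fold change is a reasonable alternative if your table came from lfcShrink and has no stat column.

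After rerunning, you should see scores in both directions, with the ribosome negative under molybdenum limitation. Check that your induced marker genes sit near the top of each list, which also confirms that the contrasts run treatment over control. Discard the earlier enrichment results, and recheck any other DESeq2 tables that went through this script. Adding stopifnot(any(ranks < 0), any(ranks > 0)) will catch the same mistake in future.

Some overlap may remain, because all three treatments can alter growth rate and respiration in Azotobacter. In that case, compare the directions and leading-edge genes. It's also worth adding separate nif, vnf and anf sets, where your strain has them, since KEGG's broad nitrogen metabolism pathway can hide a switch between nitrogenases.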